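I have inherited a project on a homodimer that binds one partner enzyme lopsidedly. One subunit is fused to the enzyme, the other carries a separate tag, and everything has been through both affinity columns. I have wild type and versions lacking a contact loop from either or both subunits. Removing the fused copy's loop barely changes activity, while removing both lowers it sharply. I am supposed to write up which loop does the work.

I should measure the mass of all four complexes under assay conditions before assigning either loop. Size exclusion with multiangle light scattering, in assay buffer at assay temperature, will show whether each is a single species or includes free dimer and oversized assemblies.

My first instinct was to call the fused loop unnecessary. But the columns only tell me what was together at capture. If that loop's hold on the enzyme stabilizes the complex, losing it could free the other subunit even with the dimer interface untouched. Freed subunits would pair into wild-type dimers and might activate the enzyme from solution. The double deletion would shed only defective dimers, so its low rate cannot reassure me.

I will take early, stoichiometric fractions from the second column, gel-filter them cold, and promptly repeat the assays beside enzyme alone and an unfused mixture. If the reciprocal mutant is intact and active, the fused loop is sufficient. Anything unstable gets reported as a mixture. Rescue would still be my inference, which I can probe by titrating wild-type dimer into the double deletion.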